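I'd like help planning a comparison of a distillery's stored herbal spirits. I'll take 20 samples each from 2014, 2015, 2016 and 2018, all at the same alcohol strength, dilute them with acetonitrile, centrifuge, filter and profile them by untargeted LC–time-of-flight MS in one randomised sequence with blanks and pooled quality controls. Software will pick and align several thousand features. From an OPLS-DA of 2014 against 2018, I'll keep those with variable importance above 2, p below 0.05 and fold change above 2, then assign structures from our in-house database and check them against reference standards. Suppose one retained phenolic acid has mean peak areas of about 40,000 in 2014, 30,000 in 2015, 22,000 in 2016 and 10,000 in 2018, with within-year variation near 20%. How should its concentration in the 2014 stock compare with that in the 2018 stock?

For the same compound in similar samples, peak area is approximately proportional to concentration within the detector's linear range, so the starting estimate is 40,000 divided by 10,000, or fourfold.

Because this feature was picked from several thousand, it is worth asking whether chance could have produced it. With 20 samples per year and 20% variation, the standard errors are about 1,800 for 2014 and 450 for 2018. The difference of 30,000 is then roughly 16 times its own standard error, far beyond anything that screening a few thousand features would throw up. Selection can inflate effects that barely clear a threshold, but this one clears the twofold cut-off comfortably. The 2015 and 2016 samples also played no part in the selection, yet they fall in order between the extremes.

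A peak-processing or instrument artefact would have to follow production year across all four groups while leaving each group fairly tight. Randomising the sequence prevents drift from doing that, and the blanks and pooled controls will show background or erratic integration. The samples have the same alcohol strength and preparation, so differences in ionisation are unlikely to approach fourfold, and the reference standard checks the identity. Although untargeted areas don't give absolute concentrations, the compound's unknown response factor cancels when you compare it with itself.

The sampling uncertainty gives a rough 95% interval of 3.5 to 4.5 for the ratio, and the 2015 and 2016 stocks come out at about 3 and 2.2 times the 2018 level. The 2014 stock should therefore contain about four times the concentration of this phenolic acid found in the 2018 stock.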